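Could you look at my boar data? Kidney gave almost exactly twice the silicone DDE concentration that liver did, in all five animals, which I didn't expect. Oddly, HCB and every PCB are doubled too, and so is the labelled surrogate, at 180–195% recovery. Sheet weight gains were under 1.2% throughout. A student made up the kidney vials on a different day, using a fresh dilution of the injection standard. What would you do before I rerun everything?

I'd check the new injection standard, because it is very probably at about half its intended concentration, or was added at half the volume. That would double everything calculated against it, including the surrogate. A real tissue difference can't give 180 to 195% recovery of something you spiked yourself, and lipid uptake can't either.

1. Compare raw peak areas between the kidney and liver runs. I expect the injection standard to be roughly halved in kidney, with similar surrogate areas. If the runs were on different days, use the calibration checks to allow for changes in sensitivity.

2. Go through the dilution with the student, checking the stock concentration, pipette, flask and volume added. Keep both solutions and all the vials.

3. Add equal amounts of the old and new dilutions to separate aliquots of one PCB standard, and inject each three times, alternating. This measures the correction factor directly.

4. Recalculate the native compounds against the labelled surrogate, which cancels the injection standard altogether. This is valid if both tissues received the same surrogate spike before extraction. Kidney and liver will probably come out close, with kidney recoveries around 90 to 98% once corrected.

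If the two dilutions agree, a pipetting error on the day is still possible, and the raw areas should show it. Also check the amounts entered in the processing method, and whether the kidney batch was quantified against the right calibration. A double surrogate spike alone wouldn't double the native compounds, and a smaller final volume would cancel in the ratios.

You shouldn't need to repeat the exposures. Document the error and correct with the measured factor rather than an assumed two. If the cause stays unclear, add a different, verified injection standard to the remaining extracts and rerun both tissues in one sequence with fresh calibration. In future, check each new dilution against the old one before it goes into samples.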